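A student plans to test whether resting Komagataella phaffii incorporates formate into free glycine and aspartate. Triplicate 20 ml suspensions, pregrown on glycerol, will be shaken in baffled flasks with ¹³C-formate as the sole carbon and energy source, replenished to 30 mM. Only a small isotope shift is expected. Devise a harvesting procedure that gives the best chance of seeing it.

Begin by asking whether the measured quantity keeps a permanent record. Anything subject to replacement can respond and then revert while an experiment is still running. In mouse lungs, for example, a dye meant for macrophages appears briefly in dendritic cells during allergen challenge, possibly through engulfment, and checks before and afterwards miss the episode.

Free glycine and aspartate are likewise temporary holders of label. In this system they are labelled by one day but less so by three, despite replenishment, probably because starvation stalls assimilation and unlabelled biomass carbon flows in. Prolonging the incubation could therefore turn a small positive into a false negative.

The student should harvest at roughly 24 hours, while formate is still being consumed. Residual formate should be checked every 5 to 12 hours, and the harvest advanced if consumption falls steeply. Quench in 60% methanol at about −27 °C, filter quickly, extract in hot 75% ethanol, and compare with unlabelled-formate cultures harvested at the same time.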